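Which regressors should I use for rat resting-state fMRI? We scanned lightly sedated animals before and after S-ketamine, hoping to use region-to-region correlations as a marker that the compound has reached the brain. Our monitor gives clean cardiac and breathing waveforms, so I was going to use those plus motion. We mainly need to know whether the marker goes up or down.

Best answer: Add noise components from spatial independent component analysis (ICA), because clean waveforms miss structured artefacts that imitate connectivity. With ketamine, mostly increases after physiological or tissue regression can become mostly decreases after ICA. That evidence is human, so analyse your rats with and without ICA, always including motion. Then randomise the Fourier phases of your ICA and physiological regressors until each correlates with its original below 0.1 in magnitude, and add them to a tissue-signal model. If increases persist, regressor count does not explain a reversal. Show every version, since ICA can strip neural signal.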